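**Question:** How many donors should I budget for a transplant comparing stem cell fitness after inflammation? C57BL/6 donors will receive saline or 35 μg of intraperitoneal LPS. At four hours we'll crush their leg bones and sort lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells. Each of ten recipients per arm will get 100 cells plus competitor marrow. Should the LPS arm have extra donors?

**Best answer:** Before budgeting, notice that you select cells after treatment, using a property that treatment can change. If responders lose it, the remainder is both scarce and unrepresentative. Macrophage oxidant assays suffer a comparable bias by another route: stimulated cells rupture and stop contributing signal, so the well understates their response.

Your responders would be intact, but in the sorter's waste for lack of CD201. The poor yield would resemble depletion, and extra donors would only supply more of a selected subset, whose engraftment you'd attribute to the whole population.

Stem cells strongly downregulate CD201 within four hours of LPS, while their conventionally gated numbers appear unchanged at your dose and strain. Sort both arms as live lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets, recording CD201 as a separate outcome. Then budget equal donor numbers: divide the 1,000 cells needed per arm by your usual yield per mouse with that gate, and add your normal margin for handling losses.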